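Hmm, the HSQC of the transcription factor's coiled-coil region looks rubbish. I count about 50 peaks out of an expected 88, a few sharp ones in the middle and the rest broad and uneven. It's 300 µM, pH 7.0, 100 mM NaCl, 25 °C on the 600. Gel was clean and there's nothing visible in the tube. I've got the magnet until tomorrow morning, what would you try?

I'd warm it to 35 °C first. Coiled coils tumble slowly for their mass, so the core is probably broadened while floppy ends give your sharp peaks. Take short HSQCs at 30, 35 and 40 °C, and compare a TROSY. Back off if peaks collapse into the middle, which means melting.

Next, dilute an aliquot to 100 µM. Sharper lines suggest self-association, which a clear tube doesn't exclude. If so, stay dilute and try 250 mM NaCl. Then try pH 6.0 to 6.5 to slow amide exchange, provided that avoids the pI.

Run the best condition overnight with plenty of scans. If nothing helps, suspect conformational exchange or persistently slow tumbling, and use a CD melt to choose between new construct boundaries (if marginally stable) and deuteration (if stable).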